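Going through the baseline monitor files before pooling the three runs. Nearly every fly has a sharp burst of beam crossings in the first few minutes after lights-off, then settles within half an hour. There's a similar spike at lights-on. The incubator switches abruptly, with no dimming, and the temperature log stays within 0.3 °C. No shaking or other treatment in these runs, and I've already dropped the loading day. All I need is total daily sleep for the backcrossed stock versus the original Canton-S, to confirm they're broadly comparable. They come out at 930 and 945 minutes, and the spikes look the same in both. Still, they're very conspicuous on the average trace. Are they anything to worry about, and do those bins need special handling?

No, they're nothing to worry about, and those bins need no special handling. They are the normal startle responses to abrupt light changes, often called masking, and they sit on top of the usual morning and evening activity peaks. The flies really are awake then, so leave the bins in and score sleep as usual, as five or more minutes without a crossing.

Your totals differ by only 15 minutes, under 2%, which fits with the stocks being broadly comparable. Provided the three runs tell a similar story, go ahead and pool them, keeping run as a blocking factor, and report the difference with its 95% confidence interval.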